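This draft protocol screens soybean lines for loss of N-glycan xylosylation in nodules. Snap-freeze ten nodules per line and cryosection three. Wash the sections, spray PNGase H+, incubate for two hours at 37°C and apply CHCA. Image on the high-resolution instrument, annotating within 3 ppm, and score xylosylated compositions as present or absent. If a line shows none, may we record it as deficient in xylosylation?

Mistaken peak assignments are a common objection, but the tight mass tolerance largely answers it. More troubling is that absence counts as a hit, in a procedure that never secures its target before washing. Whatever is free to dissolve may disappear, and whatever dries into an inaccessible state may escape digestion. Here either fate would remove xylosylated glycans along with all the others, so normal lines would be scored as deficient.

Unfixed cryosections of soybean nodules can fail completely for N-glycans, probably by one of those routes. The evidence is thin and experience elsewhere is mixed, so establish what happens in your hands, with paraffin as the default.

1. Fix spare intact nodules, including wild type, in 10% formalin for 24 hours. Rinse, dehydrate and embed in paraffin.
2. Mount 7 µm sections of test lines and wild type on one conductive slide, then dewax and rehydrate.
3. Steam for 30 minutes in citraconic buffer near pH 3.
4. Dry in a desiccator without exchanging into water, as PNGase H+ needs acid conditions, then digest and image.
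5. Before screening, compare fixed and frozen wild type. The fixed section should show roughly 20–30 compositions, some xylosylated.
6. Call a line a candidate only if it retains other N-glycans while lacking the xylosylated ones seen in the neighbouring wild type.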